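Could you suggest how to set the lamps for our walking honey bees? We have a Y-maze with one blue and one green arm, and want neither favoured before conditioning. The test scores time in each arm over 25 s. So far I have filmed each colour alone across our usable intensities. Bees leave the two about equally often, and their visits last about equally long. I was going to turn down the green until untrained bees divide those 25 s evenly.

Go ahead and match on time. That approach causes trouble when one light holds animals longer, as UV does with confined honey bees. Time in an arm is roughly the fraction entering multiplied by the mean stay, so the light with longer stays gets dimmed until fewer animals choose it first. Your bees leave both colours equally often and stay equally long, so there is no such difference to offset. Equal time should also mean about equal entry.

Offer the pair to untrained bees at several intensity ratios, always for the 25 s you will use after conditioning. For each bee, subtract green time from blue time and divide by their sum. Fit that index against the log of the ratio, and set the lamps where the fit crosses zero.

Then confirm with fresh bees, requiring the confidence interval to lie within a margin chosen beforehand. Those videos will also give you the routine check of first entries and arm occupancy each second. You can then start conditioning, giving controls the same light exposure as trained bees.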